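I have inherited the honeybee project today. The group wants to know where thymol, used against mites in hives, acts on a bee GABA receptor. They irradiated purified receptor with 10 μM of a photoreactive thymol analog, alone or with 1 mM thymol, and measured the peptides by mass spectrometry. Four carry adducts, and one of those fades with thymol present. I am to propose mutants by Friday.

Thymol is small, greasy and probably weakly bound, so even a 100-fold excess could leave a real site labeled. The probe might outcompete it or sit beside it. I will prioritize the fading adduct and call the other three unresolved, though some may be nonspecific. Next I will titrate the probe from 3 to 100 μM, looking for labeled fractions that rise early and level off. Unprotected sites that do so reproducibly will advance if structural or functional evidence agrees. I will choose mutations by docking both molecules, searching one or two helical turns around each adduct.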